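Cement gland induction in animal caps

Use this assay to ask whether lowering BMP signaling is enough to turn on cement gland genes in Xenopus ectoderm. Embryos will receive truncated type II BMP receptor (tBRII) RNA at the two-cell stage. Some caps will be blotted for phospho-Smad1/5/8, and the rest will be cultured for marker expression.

Measure phospho-Smad2 as well before attributing induction to BMP loss, because tBRII also inhibits Activin/Nodal signaling.

1. Blot both phospho-Smads in stage 15 caps at your working dose, including tracer-only controls. At 500 pg per cell, expect most phospho-Smad2 and about half of phospho-Smad1/5/8 to disappear. Findings vary by lab, so measure this yourself.
2. If phospho-Smad2 is barely visible, give every group 50 pg of Smad2 RNA, since you need a readable baseline to detect a drop.
3. If only phospho-Smad1/5/8 declines, retain the dose, because the BMP interpretation holds.
4. If both decline, step the dose down, seeking one that lowers phospho-Smad1/5/8 and spares phospho-Smad2. This fix is unproven, and there may be no such dose.
5. If none emerges, try 20 µM dorsomorphin and repeat both blots. Avoid going higher, because 30 µM reduces Smad2 activity and 40 µM kills cells.
6. Credit cement gland induction to BMP inhibition only when phospho-Smad2 is preserved. Otherwise, record the treatment as dual inhibition.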